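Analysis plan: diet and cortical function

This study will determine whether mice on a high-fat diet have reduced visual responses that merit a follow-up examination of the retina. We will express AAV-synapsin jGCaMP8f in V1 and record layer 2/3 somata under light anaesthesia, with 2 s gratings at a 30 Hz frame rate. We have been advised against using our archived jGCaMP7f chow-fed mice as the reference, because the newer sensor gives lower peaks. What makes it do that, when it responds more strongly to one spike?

Here 8f gives roughly 0.4 times the 7f peak ΔF/F at the 75th percentile, enough to mimic a dietary deficit. The cause is unsettled. Sampling at 30 Hz may miss brief peaks, although jGCaMP8m decays about as quickly after gratings and gives larger peaks. Alternatively, the slower, more nonlinear 7f may build larger signals during spike trains.

Matched controls make sense under either explanation. We will image chow-fed 8f mice with identical gratings, frame rate and processing, and examine the retina only if the high-fat group falls significantly below them.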